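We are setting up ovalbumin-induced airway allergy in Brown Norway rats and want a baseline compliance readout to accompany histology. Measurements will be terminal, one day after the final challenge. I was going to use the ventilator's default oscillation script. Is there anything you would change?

Add a full-range loop from degassed lungs. In mite-exposed mice, it reveals roughly 35% lower compliance where oscillometry shows about 3%. That may not carry over to rats, so pilot both and confirm suitable settings.

After your script, maintain deep anesthesia, give pure oxygen for about five minutes, and occlude for five. Inflate slowly to the upper limit (40 cmH₂O in mice), deflate to −10, and fit ΔV/ΔP over a fixed linear deflation window near 3–7 cmH₂O. Unchanged oscillometry alone would not show that compliance is normal.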